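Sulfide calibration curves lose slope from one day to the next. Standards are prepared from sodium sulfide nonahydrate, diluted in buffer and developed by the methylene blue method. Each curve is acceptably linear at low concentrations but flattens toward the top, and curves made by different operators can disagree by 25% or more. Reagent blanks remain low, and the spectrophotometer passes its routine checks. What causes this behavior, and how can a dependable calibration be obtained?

The falling slope almost certainly reflects sulfide loss from the standards. Sulfide oxidizes in air and escapes as H₂S, which makes up about half the total at pH 7. Operator differences probably combine these losses with weighing errors, since the crystals become wet and oxidized. The flattening is a separate effect: concentrated methylene blue forms dimers that absorb less at the measuring wavelength, and the diamine can also become limiting.

To distinguish these, compare fresh and day-old stock using the same reagents. If only the fresh stock restores the slope, sulfide loss is confirmed. If both read low, replace the diamine, then the crystals. Also dilute a developed top standard fivefold with reagent blank. A return to the line indicates dimerization, while a persistently low result suggests insufficient reagent.

For a dependable calibration, work in a fume hood and rinse clear crystals briefly with deoxygenated water, blot them and prepare roughly 10 mM stock (2.4 g/L) in nitrogen-purged 10 mM NaOH. Keep it sealed with minimal headspace, prepare it daily and assign its concentration by iodometric titration. Replace the buffer dilutions by pipetting stock beneath the surface of deoxygenated zinc acetate, about 1% w/v, which traps it as zinc sulfide. Treat samples likewise, and mix before subsampling because the precipitate settles.

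Prepare a blank and six standards spanning about 2 to 25 µM. Add premixed acidic diamine and ferric chloride, cap immediately and only then mix, because acid releases H₂S. Develop for 30 minutes in the dark and read at 670 nm, keeping absorbance below about 0.8. Everyone should use identical volumes and timing, as acidity affects the color. Dilute stronger samples before development.

Slopes should then agree within about 5%, which is worth tracking on a control chart alongside an independent check standard. If titration is impractical or disagreement persists, use a certified sulfide standard in single-use ampoules and have the operators run it side by side.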